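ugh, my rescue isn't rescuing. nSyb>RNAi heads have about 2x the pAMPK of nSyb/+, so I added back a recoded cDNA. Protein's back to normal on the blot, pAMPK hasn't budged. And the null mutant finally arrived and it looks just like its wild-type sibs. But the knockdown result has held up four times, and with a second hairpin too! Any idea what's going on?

Your pAMPK rise probably isn't caused by losing the gene, given that both the rescue and the null disagree. Driving even a non-targeting hairpin in neurons can roughly double head pAMPK. That would repeat, show up with a second hairpin and survive rescue, and nSyb/+ can't control for it.

1. That hairpin effect is likeliest, though its mechanism is uncertain. Blot nSyb driving a matched luciferase or mCherry hairpin, and rescore against that. Add each hairpin without Gal4 to check background.
2. A shared off-target is possible if the hairpins overlap, so compare their sequences. For KK lines, also check for the 40D insertion.
3. Least likely, the null compensates and the cDNA is also nonfunctional or the wrong isoform. Neuronal CRISPR would help test that.

If doubt remains, the decisive experiment is driving the hairpin in the confirmed null. If pAMPK still rises with no target present, it's an artifact.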